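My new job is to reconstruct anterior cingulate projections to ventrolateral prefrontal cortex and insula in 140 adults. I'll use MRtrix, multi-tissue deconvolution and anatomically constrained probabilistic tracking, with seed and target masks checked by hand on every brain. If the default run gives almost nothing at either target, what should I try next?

Misplaced masks would be everyone's first guess, but I'll have inspected them all. More telling is that my fibres must cut across far bigger tracts. When two populations share a voxel, the larger wins most of the tracking steps, and the smaller can seem not to exist.

Human tractography often misses these lateral routes because the cingulum, forceps minor and anterior thalamic radiation dominate the way through. My sharper reconstruction might lessen that, so I'll check whether the intervening lobes really point mostly anterior–posteriorly.

If so, I'll sample the aligned distributions along a few hundred directions, divide each amplitude in the crossing region by its across-subject standard deviation, refit spherical harmonics and rerun unchanged. Flooring tiny deviations and restoring each voxel's total amplitude seem sensible, though neither is validated. Nor has the division itself been tested with multi-tissue deconvolution. I'll accept it only if gains favour my two targets and the paths match tracer anatomy, and I'll report both runs.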